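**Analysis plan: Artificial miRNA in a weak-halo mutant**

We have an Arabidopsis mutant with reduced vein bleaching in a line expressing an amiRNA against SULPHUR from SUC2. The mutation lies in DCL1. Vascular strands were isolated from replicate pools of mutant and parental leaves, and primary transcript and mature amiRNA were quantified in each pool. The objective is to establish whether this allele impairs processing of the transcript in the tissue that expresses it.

These measurements arise as companion cells transcribe the reporter and DCL1 processes the transcript. Phloem delivery of the product can mask defective secondary plasmodesmata when halos are used to infer local movement, which calls for an epidermal ATML1 reporter. Our endpoint is processing, measured in the producing tissue, so we will retain SUC2.

We will normalise both RNAs to stable references and compare genotypes across independent pools, reporting confidence intervals. Accumulated primary transcript together with less mature amiRNA will be read as evidence of impaired processing.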